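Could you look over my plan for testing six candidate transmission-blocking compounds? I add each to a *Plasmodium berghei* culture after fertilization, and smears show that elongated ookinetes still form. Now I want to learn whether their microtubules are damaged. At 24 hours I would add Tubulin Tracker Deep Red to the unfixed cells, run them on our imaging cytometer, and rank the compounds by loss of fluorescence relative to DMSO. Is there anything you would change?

Treat every sample with 250 µg/mL lysophosphatidylcholine for 2 minutes and wash before adding dye. Unlike early zygotes, intact ookinetes seem to keep this probe out, so even your DMSO controls could be blank. Experience differs between labs and evidence is sparse, so first try DMSO cells with and without treatment, looking for restored peripheral staining. Labeling will be partial. Record the percentage labeled and compare array patterns among those cells. Darkness alone cannot identify a hit, so confirm candidates by fixed-cell immunofluorescence.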